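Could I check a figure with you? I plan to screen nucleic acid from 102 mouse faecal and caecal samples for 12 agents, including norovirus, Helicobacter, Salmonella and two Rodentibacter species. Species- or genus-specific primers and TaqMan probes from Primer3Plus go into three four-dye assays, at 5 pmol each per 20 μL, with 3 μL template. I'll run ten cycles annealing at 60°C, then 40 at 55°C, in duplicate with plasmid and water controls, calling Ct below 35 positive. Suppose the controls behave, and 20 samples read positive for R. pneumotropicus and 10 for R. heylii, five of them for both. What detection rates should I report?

The samples differ from the plasmid controls in containing faecal inhibitors and abundant competing DNA. Inhibition would therefore not cancel against a clean control, and weak positives could be lost. With ordinary stool purification and 3 μL of template, modest delays are more likely than widespread failure. These would mainly affect samples near the cutoff, which limits claims about infection prevalence but still permits a detection rate.

Samples can also contain a close relative of the target, so cross-reaction at 55°C could explain the five double positives. However, 15 samples react only for R. pneumotropicus and five only for R. heylii, which argues against wholesale cross-reaction in either direction. Weak cross-reaction at high loads remains possible, but it would require both primers and probe to tolerate the other species. Independence predicts about two double positives, and five is unremarkable when shared housing and exposure favour co-colonisation. Nothing here justifies discarding them.

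The rates to report are 19.6% (20/102) for R. pneumotropicus and 9.8% (10/102) for R. heylii, each including the 4.9% (5/102) positive for both. At least one species was detected in 24.5% (25/102), since the overlap is counted once. These should be described as PCR detection rates in the faecal and caecal samples tested, with a statement of whether the Ct cutoff counts the first ten cycles.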